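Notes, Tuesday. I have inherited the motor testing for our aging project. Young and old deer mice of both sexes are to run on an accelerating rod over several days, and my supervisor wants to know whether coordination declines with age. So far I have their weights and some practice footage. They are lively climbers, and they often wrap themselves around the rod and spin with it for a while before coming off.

That spinning matters, because an animal being carried around earns time without keeping pace. If the young ones simply hang on longer, fall times would tempt me to say that age harms coordination. If I stopped at the first spin, I could miss a real age effect. I need both moments from every run.

I will note when each animal completes its first full revolution while hanging on, then leave it there with the clock going until it falls or reaches 300 seconds. I will count all such revolutions on video, running fewer animals together if the view is poor. Runs with no revolution and runs that hit the limit each get a flag. If many hit the limit, I will add a faster ramp.

Walking time will be the time to the first revolution, or the whole run if there is none. Remaining time is total minus walking, including any stretch where the animal starts stepping again.

Next I will analyze total, walking and remaining time, plus revolution counts, by age and sex, with runs as repeated measures. The age gaps in mean walking and remaining time add up to the total gap, so I can see where it comes from. If remaining time is full of zeros, I will bootstrap confidence intervals by resampling whole animals with all their runs.

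Should the old animals walk for less time, impaired coordination is a reasonable reading. Should they walk about as long but spin less and drop sooner, I will suspect their ability or willingness to hold on. Before writing that walking is preserved, I need its interval to exclude a meaningful loss. Before writing that they are weak, I need to examine weights and test grip or wire hanging. Learning gets its own analysis, based on improvement across runs.

I have little evidence on how often groups separate only after clinging begins, especially in this species. Splitting my own runs will show whether it happens here.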